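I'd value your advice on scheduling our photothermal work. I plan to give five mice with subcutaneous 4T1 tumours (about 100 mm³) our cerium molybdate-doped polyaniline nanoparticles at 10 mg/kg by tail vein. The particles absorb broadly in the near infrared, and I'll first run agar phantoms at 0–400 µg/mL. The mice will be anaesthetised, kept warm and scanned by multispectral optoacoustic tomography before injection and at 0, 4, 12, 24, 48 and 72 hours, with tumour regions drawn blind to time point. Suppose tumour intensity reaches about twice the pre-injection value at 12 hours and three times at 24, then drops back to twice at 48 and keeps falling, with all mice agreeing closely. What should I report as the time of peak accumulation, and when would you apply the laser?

The first thing I notice is that the tumour already has a signal before injection, mostly from haemoglobin, so your fold changes include that background. Taking it off leaves roughly one baseline unit of added signal at 12 hours, two at 24 and one at 48. That is a pronounced rise and fall.

Could something other than particle content produce it? Optoacoustic intensity depends on local light delivery and on every absorber present, so blood volume, oxygenation and positioning all contribute. To move the peak, though, they would have to create or conceal a difference about as large as the entire original tumour signal, at the same time point in all five mice. That is hard to picture in warmed animals with small, superficial tumours and blindly drawn regions. Tumour growth would tend to give a steady drift, and particles still in the blood would contribute most just after injection. Neither gives a maximum a day later, whereas gradual nanoparticle uptake followed by clearance readily does.

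Your phantoms will show whether signal rises steadily with concentration. Tissue may compress that relationship, but locating the peak only requires that more particles give more signal. Polyaniline's absorption can vary with pH, too, but I see no reason for a large, synchronised swing in tumour pH that reverses over those days. Besides, near-infrared absorption being converted to heat is what generates the optoacoustic signal, so you are measuring something very close to what the treatment needs.

I'd report peak tumour accumulation at about 24 hours after injection, the highest of the sampled time points, with optoacoustic intensity about three times the pre-injection value. Show the individual curves alongside the mean. Keep the same 10 mg/kg dose, route and starting tumour size for the therapy study, and apply the laser at 24 hours.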